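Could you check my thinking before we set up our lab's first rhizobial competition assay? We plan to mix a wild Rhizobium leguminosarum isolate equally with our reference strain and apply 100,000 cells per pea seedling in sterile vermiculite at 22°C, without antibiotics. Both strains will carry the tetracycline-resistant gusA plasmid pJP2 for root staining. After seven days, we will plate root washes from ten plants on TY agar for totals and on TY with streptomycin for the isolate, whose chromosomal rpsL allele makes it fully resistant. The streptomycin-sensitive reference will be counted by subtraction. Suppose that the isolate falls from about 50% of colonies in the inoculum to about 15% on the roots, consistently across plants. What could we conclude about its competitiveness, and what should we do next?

My first reading is that the isolate colonises roots less well than the reference. Its odds fall from 50/50 = 1 to 15/85, or about 0.18, but I want to check that the plates could not create that drop.

Could the plasmid distort the count? Both strains carry it, and tetracycline resistance does not protect against streptomycin. Losing or transferring it would not move the chromosomal marker. The TetA pump can increase aminoglycoside uptake, but a fully resistant ribosome should withstand that, and the inoculum's 50% shows that the isolate plates efficiently. Spontaneous resistance in the reference would be far too rare to matter and would push the result the other way.

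Could the rpsL allele carry a growth cost? It might, but it is part of the isolate being tested, so that would explain the disadvantage rather than make it false.

Subtraction worries me slightly more, because every streptomycin-sensitive colony is credited to the reference. Sterile vermiculite does not exclude seed-borne bacteria, although contamination this large and this consistent seems unlikely with properly sterilised seed.

Finally, I ask what a wash samples. It recovers detachable surface bacteria, and success there need not predict which strain enters nodules. Staining cannot settle that, since both strains carry gusA.

I would conclude, with fairly high confidence, that the isolate is the weaker competitor for early, wash-recoverable root colonisation under these conditions. I would run the assay as planned and repeat it with independent cultures, expecting a similar deficit. I would include uninoculated seedlings to check for contaminants, and make no claim about nodulation competitiveness without typing nodule occupants at three to four weeks.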